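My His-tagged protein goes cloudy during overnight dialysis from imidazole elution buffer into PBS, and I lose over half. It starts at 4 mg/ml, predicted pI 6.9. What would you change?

I'd change the buffer first, since PBS is close to your protein's pI and probably has less salt than the eluate.

1. Use 20 mM Tris pH 8.0, 300 mM NaCl and 5 to 10% glycerol. Add 0.5 mM TCEP if there are free cysteines.
2. Dilute to 1 mg/ml and exchange promptly on a desalting column.
3. Add 1 to 2 mM EDTA after elution, unless it is a metalloprotein, because leached nickel can bridge His tags as imidazole leaves.

Try small aliquots overnight with and without each change, then spin and measure soluble protein. If all go cloudy, add 50 mM each of arginine and glutamate, or cleave the tag. If your assay needs PBS, dilute into it just before use.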